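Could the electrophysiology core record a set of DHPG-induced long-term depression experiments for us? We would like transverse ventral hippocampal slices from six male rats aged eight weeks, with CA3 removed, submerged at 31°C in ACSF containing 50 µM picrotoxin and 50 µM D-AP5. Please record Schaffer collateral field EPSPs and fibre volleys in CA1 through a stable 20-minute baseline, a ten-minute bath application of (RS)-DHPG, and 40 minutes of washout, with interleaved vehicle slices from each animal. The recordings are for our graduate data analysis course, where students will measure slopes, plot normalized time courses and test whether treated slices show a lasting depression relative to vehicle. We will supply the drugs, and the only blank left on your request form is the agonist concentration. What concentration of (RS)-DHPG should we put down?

The students need a depression that is still clear after 40 minutes of washout with only six animals, so I want a concentration comfortably above threshold. The drug is racemic, and essentially all the group I metabotropic receptor activity comes from the S form, so the active concentration will be half what goes on the form. Too little would risk a dip during application that largely recovers, whereas about 50 µM of the active form for ten minutes should produce a lasting change.

I see nothing in the preparation that calls for departing from that. D-AP5 blocks NMDA receptors, which this form of depression does not require. Picrotoxin together with DHPG could encourage bursting, particularly in excitable ventral tissue, but removing CA3 takes away the main recurrent circuit that would drive it. Eight-week-old rats have the necessary receptors and signalling in CA1, and submerged slices at 31°C should equilibrate with the drug well within the application at normal flow rates.

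Could the students mistake something else for lasting depression? DHPG suppresses transmission acutely, but that component should have largely faded by the last ten minutes of washout. General rundown would appear in the interleaved vehicle slices, and a loss of recruited axons would show in the fibre volleys. The request already covers the alternatives that matter for the exercise, and the class does not need to establish where or how the depression is expressed.

I would expect a marked early fall in slope followed by partial recovery to a plateau below vehicle. Its size will vary between slices, but I am fairly confident it will be clear enough for the class to analyse. Put down 100 µM (RS)-DHPG, and we can run the protocol as written.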